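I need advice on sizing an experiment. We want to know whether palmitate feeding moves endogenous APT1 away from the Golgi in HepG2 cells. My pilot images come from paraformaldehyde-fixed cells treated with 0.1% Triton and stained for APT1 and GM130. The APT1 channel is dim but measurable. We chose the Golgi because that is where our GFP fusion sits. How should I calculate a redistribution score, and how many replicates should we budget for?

A score from these images could measure only background, in the wrong organelle. Triton staining can miss endogenous APT1 completely, and the fusion's Golgi residence seems to be a product of its tag. Native APT1 is chiefly mitochondrial.

Redo the pilot with denaturing antigen retrieval replacing Triton:

1. Fix, wash, quench for 10 minutes in 50 mM ammonium chloride, and wash again.
2. Soak for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0.
3. Heat at 95°C for 5 minutes with the coverslips immersed.
4. Cool, wash at least three times in PBS, block overnight in 0.5% BSA, and stain.

This has not worked uniformly across labs, so process APT1-depleted HepG2 cells both ways and keep the preparation whose signal depends on APT1. Confirm that TOM20 and GM130 staining survive.

Then score background-corrected intensity within each marker's outline, and base replicate numbers on the variation between independent cultures. Avoid treating those scores as fractions of total APT1, since SDS may extract a cytosolic pool.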